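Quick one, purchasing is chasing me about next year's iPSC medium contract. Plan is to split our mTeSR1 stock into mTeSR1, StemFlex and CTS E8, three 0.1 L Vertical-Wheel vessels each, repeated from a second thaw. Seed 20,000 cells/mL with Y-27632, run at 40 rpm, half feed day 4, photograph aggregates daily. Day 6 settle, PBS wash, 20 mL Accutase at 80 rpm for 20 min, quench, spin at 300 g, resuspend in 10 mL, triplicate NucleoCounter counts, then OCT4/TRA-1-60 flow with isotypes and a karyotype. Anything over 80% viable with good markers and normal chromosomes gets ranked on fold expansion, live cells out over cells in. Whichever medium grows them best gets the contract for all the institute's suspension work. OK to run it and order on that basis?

The contract is meant to reward growth, but the number being ranked is the live cells that reach the counter, so I want to know what disappears on the way. Settling and washing can discard small aggregates. Twenty minutes of stirred Accutase may leave large, compact aggregates partly intact, and those sample and count poorly. Fragile cells may instead rupture and leave with the supernatant after the spin.

Equal losses would leave the ranking intact, but these media could well produce different aggregate sizes and cohesion, particularly as E8 lacks the albumin present in the other two. The viability threshold does not protect you, because destroyed or discarded cells never enter that percentage. As a rough illustration, thirtyfold growth with 60% recovery reads as eighteenfold and loses to twenty-fourfold growth with 90% recovery. Photographs would show size differences without quantifying the missing cells. Harvest yield matters, but a digestion time is much easier to change than a contract.

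I also notice that all the cells start out accustomed to mTeSR1. The other two groups face a new medium and suspension at once, at low density, so an early setback could carry through to day six. A second thaw repeats that advantage. The sparse feeding concerns me less, since few cells are present early and it is a fair test if that is your working schedule. Flow and karyotyping reasonably guard against a winner that has differentiated or become grossly abnormal.

I am fairly confident that the plan risks misranking the media, though I cannot say which would win, so I would run it with two changes before ordering. First, adapt the cells to each medium for two or three passages. Second, take a well-mixed sample from each vessel before settling on day six, lyse the whole aggregates and count nuclei, using the measured culture volume to calculate totals. Judge growth on that figure, with the live harvest count beside it to show how much each medium loses in processing.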